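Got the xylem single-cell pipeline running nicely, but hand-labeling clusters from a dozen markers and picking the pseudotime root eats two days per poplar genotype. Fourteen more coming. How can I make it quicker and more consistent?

Build one carefully annotated reference from the genotypes you've finished, then transfer its labels to each new one and choose the root by rule. After a few days of setup, expect about an hour of review per genotype.

- For the reference, combine your best samples and keep labels broad, such as early cells, expanding xylem, fiber, vessel and ray. Fix the genome annotation, QC rules and software versions.
- Verify any cambium label before transferring it. Debarking removes most initials, so a cluster high in WOX4, PXY and PIN1 may be rays, and rooting there reverses that lineage. This may not hold everywhere, so check yours against whole transcriptomes of microdissected poplar rays, vessels and fibers. Failing that, photosynthesis genes with little ANT suggest rays. In situ signal near the cambium won't exclude them.
- Transfer labels with Seurat's FindTransferAnchors and MapQuery, starting with 30 PCs. In Python, scANVI with scArches does the same job and is useful with strong batch effects. Leave cells scoring below about 0.6 unassigned, then tune that cutoff.
- Score meristem and division gene sets with UCell, and subtract a secondary wall and cell death score. Among predicted early cells, take the top 5% and use the most central one in PCA space as the root, treating ray and fusiform lineages separately. For Slingshot, supply each lineage's starting label, since cluster numbers change between runs.
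- Have the script produce one report per genotype, showing your dozen markers, prediction scores, cell proportions and markers along pseudotime. Review closely if over 10 to 15% of cells are unassigned, early cells are scarce or secondary wall CESAs or photosynthesis genes peak at the start.

Test it first by holding out a finished genotype. Around 90% agreement with your checked broad labels is a reasonable target, with disagreements mostly between adjacent stages. Then run all fourteen through Snakemake or a simple loop, recording manual overrides in a file.

If you plan to compare timing across genotypes, fit one reference trajectory per lineage and project everything onto it, because separately fitted pseudotimes don't share a scale. Do differential expression on raw counts summed per biological replicate.

Label transfer can force a novel state into a familiar category, so keep a quick independent clustering in each report. If your finished samples are too patchy for a reference, assign clusters by their highest UCell score, using 20 to 50 markers per type.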